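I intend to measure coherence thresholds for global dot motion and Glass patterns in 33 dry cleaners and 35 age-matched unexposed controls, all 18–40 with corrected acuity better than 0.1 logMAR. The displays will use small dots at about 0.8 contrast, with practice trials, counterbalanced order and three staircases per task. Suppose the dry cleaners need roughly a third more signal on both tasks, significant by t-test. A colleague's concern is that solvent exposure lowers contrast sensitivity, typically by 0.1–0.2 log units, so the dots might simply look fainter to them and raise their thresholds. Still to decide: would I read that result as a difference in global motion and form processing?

I'll follow the signal from the screen to the threshold. The dots leave the display at 0.8 contrast and pass through the eye's optics, where blur could spread their light, although acuity better than 0.1 logMAR leaves little room for that. Next comes the loss my colleague worries about. If I treat 0.1–0.2 log units as simple dimming, the dots reach the cortex with an effective contrast of roughly 0.5–0.63. Signal and noise dots fade equally, so their ratio survives unless dots or dot pairs start to go undetected.

Would they? Coherence thresholds rise when elements approach the limit of visibility, but level off once contrast is several times detection threshold. Small dots need more contrast than large ones, yet these should remain comfortably on that plateau. To demand a third more signal, I'd expect the loss to have to be several-fold, well beyond the factor of 1.3–1.6 proposed.

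The surviving dots then become local directions and orientations, which are pooled across the display. Information can be lost through noisier local estimates or less efficient pooling. A coherence threshold doesn't separate these, though either impairs the extraction of global structure.

Finally, the percept becomes a button press and a staircase estimate. Lapses of attention could raise both thresholds, but practice and counterbalancing deal with unfamiliarity and order, and an occasional slip shouldn't shift three staircases by a third. Frequent lapses would show up as errors on the easiest trials, which I can check in the same data.

So yes, I would read the result as poorer global motion and form processing in the dry cleaners, with reduced contrast sensitivity an unlikely explanation. I'd describe it as associated with their occupation, without assigning it to a particular cortical area.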